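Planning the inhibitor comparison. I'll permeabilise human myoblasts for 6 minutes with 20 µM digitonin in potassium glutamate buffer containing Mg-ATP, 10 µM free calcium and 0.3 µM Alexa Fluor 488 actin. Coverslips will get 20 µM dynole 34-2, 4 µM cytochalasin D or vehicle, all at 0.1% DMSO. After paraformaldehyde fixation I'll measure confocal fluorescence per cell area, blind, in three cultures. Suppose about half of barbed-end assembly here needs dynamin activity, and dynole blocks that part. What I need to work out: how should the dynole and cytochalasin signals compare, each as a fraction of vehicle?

Let's follow the labelled actin. It starts in the bath at 0.3 µM, above the barbed-end critical concentration of roughly 0.1 µM and below the pointed-end value of roughly 0.6 µM. Once it enters through the digitonin pores, net growth should therefore be mainly at free barbed ends. Calcium can activate gelsolin and change how many ends are available, but it is the same in every arm and is already part of the conditions under which we suppose half the assembly needs dynamin.

Along the way, the actin meets DMSO. Could the solvent mimic or mask inhibition? It would have to shift assembly substantially, and differently between treatments, to distort our ratios. At 0.1%, about 14 mM, it is well below the percent-level concentrations that usually disturb actin, and it is matched throughout, so we can set that aside.

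Next, some monomer never joins a filament. Most washes away, but some stays bound to monomer-binding proteins, sticks nonspecifically or is trapped by fixation. The microscope counts that along with polymer and autofluorescence, giving us a floor. It would have to make up most of the vehicle signal to hide the difference between drugs, which is unlikely with dilute label and ordinary rinsing. Cytochalasin D at 4 µM should cap nearly all barbed ends, whether or not dynamin generated them, so it gives us an estimate of that floor. Dividing by cell area then changes little unless the cells retract markedly within six minutes.

We therefore expect dynole to give about half the vehicle signal or a little more, and cytochalasin to be much lower, near background. If the cytochalasin fraction is b, dynole should be about b + (1 − b)/2. For an illustrative floor of 0.2, that means 0.6 for dynole and 0.2 for cytochalasin. After subtracting the floor, dynole should show about half the inhibition that cytochalasin does.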